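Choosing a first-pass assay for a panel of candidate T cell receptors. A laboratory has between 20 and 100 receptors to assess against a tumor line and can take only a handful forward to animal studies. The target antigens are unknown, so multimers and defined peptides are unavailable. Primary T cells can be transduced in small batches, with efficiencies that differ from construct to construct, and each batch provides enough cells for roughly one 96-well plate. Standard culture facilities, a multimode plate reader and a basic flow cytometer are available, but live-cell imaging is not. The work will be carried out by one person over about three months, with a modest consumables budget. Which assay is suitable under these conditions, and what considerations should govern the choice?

I would screen by overnight CD137 upregulation on the flow cytometer, then confirm the best receptors by killing. CD137 requires no knowledge of the antigen, and gating on transduced cells largely corrects for unequal efficiencies, which confound bulk readouts.

1. Include a transduction marker or murine constant regions, which also reduce mispairing. Rest cells until about 10 to 14 days after activation to lower background.
2. Confirm that the tumor expresses the relevant HLA. If expression is low, pretreat with interferon gamma for 48 hours and wash.
3. Culture 50,000 to 100,000 T cells with tumor at 1:1 for 20 to 24 hours in duplicate. Stain for viability, CD8, the marker and CD137, and freeze the supernatants.
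4. Include T cells alone, an irrelevant receptor, HLA-mismatched or B2M-knockout tumor, and anti-CD3. Use one donor throughout, with a shared reference receptor once you have a hit.
5. Test 10 to 15 receptors weekly, ranking by background-subtracted CD137 among transduced cells.
6. Retest the top ten in two more donors for killing at several ratios, equalizing transduced cell numbers and checking HLA-matched normal cells.

Luciferase killing is the better first pass if the tumor is already labeled and efficiencies can be equalized. Interferon gamma ELISA suits limited cytometer time, but misses weak secretors. Avoid metabolic proliferation assays, since tumor contributes signal and good killers may divide little against it. If you must use proliferation and the receptors are alloreactive, also test antigen-presenting cells sharing the tumor's MHC (splenocytes in mice), and take hits from either assay on to killing. This may recover missed killers, but not those recognizing tumor-specific antigens.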